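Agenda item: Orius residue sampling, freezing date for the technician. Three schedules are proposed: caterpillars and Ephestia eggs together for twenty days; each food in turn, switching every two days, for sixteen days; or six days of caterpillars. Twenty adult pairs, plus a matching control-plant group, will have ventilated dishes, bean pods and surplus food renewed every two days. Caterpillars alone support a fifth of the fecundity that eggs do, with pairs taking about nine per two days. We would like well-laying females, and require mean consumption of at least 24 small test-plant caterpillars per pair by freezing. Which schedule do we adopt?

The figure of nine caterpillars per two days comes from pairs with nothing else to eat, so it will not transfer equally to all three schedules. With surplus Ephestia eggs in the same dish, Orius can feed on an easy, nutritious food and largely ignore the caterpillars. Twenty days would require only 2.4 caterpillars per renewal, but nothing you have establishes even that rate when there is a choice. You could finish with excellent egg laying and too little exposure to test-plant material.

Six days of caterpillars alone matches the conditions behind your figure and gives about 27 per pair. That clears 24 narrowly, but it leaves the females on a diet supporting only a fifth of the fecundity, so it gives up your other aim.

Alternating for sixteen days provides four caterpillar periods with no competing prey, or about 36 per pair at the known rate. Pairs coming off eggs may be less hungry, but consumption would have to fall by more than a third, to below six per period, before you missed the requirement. That margin is only useful if a recently well-fed pair hunts much like one that never gets a good meal. The fivefold difference in fecundity gives reason to doubt it, since nine per period may reflect persistent hunger that the egg days would relieve. Whether intake then drops slightly or steeply cannot be calculated from your figures.

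The empirical answer, though it rests on little evidence, is that the drop can be steep. Orius given eggs every other period can take only about three caterpillars per pair in the periods between, possibly because they live on reserves. That would leave you with about 12 at freezing, even though the females might be laying respectably. You would need prey counts over several trial cycles before trusting alternation with a fixed date.

Adopt six days of caterpillars alone for both groups and accept the poorer laying, because it is the only schedule whose measured rate supports your requirement. Have the technician count remaining prey at each renewal, against a few dishes without predators, to confirm a mean of at least 24.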